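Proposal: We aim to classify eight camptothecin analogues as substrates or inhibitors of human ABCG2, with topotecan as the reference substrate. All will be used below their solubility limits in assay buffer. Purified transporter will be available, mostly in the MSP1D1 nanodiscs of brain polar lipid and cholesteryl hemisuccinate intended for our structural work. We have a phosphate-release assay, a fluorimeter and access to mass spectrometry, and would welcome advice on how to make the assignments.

Review: Precipitation is the familiar objection to camptothecins, and your concentration limits answer it. My concern is that the handiest readout measures how fast a machine cycles, while your categories concern what it moves. A compound that jams the cycle and one that travels through it slowly can both reduce ATP use. The faster the machine runs unoccupied, the more passengers will resemble blockers.

With your material, the easy choice would be phosphate release from nanodiscs, where unoccupied ABCG2 runs briskly. Errors would therefore tend towards calling substrates inhibitors.

Your own reference would be misfiled. Topotecan's effect changes sign with reconstitution, from stimulation in liposomes to a decrease in these discs, probably because it slows the closing step. The discs can go faster, and do so with the smaller estrone-3-sulfate. How each analogue behaves has to be measured, since bulk is not an established predictor.

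Reserve some protein for proteoliposomes. Measure uptake of each analogue itself by mass spectrometry, with and without ATP and with a known inhibitor, and make substrate assignments from that. Competition with a labelled substrate can show inhibition but cannot prove transport. For supporting ATPase data, run drug-free, analogue, estrone-3-sulfate and inhibitor conditions together in each membrane system. Start at 37 °C with 2 mM ATP, 10 mM MgCl₂ and 50 µM compound where soluble, and report absolute rates beside fold changes.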